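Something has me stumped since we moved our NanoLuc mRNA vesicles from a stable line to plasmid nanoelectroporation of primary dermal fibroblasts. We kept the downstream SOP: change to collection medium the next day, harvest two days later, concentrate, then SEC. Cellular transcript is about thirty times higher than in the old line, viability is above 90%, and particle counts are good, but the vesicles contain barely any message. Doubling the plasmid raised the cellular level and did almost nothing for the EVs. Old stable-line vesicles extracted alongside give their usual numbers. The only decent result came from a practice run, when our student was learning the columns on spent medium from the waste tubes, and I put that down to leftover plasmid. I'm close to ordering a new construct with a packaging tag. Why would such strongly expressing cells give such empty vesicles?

You're most likely throwing the loaded vesicles away at the next-day medium change. A stable line loads continuously, but after nanoelectroporation EV mRNA can peak as early as cellular mRNA, around 8 hours, then fall quickly. Your student's waste medium probably contained that burst. Cells can remain full of transcript afterwards while releasing nearly empty vesicles, which would explain your good particle counts and why more plasmid didn't help.

Hold off on the construct and run a time course, since your fibroblasts' timing may differ. Rinse gently after pulsing, add collection medium immediately, then collect and replace it at 4, 8, 12, 16, 24 and 72 hours. Process each identically and compare total NanoLuc copies and copies per particle. If the cells need serum to recover, use EV-depleted serum.

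Leftover plasmid could still explain the practice result, so treat extracts with DNase and include no-RT controls, starting with the student's sample if any remains. Enclosed message should survive RNase unless you add detergent. Rely on RT-qPCR here, because carried-over NanoLuc protein can give convincing luminescence.

If the early fractions are rich, harvest from pulsing until further intervals add many particles but few copies, perhaps around 16 hours, and keep the purification. If all are poor, assay the medium before concentration and across the SEC fractions to look for losses. The packaging tag becomes worthwhile if little protected message leaves the cells at any time.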